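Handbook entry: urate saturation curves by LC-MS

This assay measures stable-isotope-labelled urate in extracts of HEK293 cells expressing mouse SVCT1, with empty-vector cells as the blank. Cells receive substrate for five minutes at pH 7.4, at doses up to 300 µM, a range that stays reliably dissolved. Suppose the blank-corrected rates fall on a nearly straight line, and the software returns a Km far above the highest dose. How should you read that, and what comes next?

The doses are too low to define Km, and neutral buffer leaves little room to raise them. Mouse SVCT1 in these cells can transport tracer about equally fast at pH 10, where millimolar urate dissolves. The reason is unknown.

1. Measure five-minute uptake of 10 µM labelled urate at pH 7.4 and pH 10, matching sodium and subtracting blanks. Urate's charge in solution cannot predict this result.
2. Check the final buffer pH and cell integrity, since drift or leakage would spoil the comparison.
3. If uptake is similar and both checks pass, dose up to 1.5 mM in Krebs–Ringer with 20 mM CAPS, pH 10. Verify linear uptake over five minutes, and go no longer, because tolerance beyond that is not established.
4. Fit corrected rates to v = Vmax × S/(Km + S), where S is urate concentration. Record both constants as pH 10 values, because step 1 compares only their ratio.
5. If uptake drops or cells leak, keep the neutral data and report clearance, which is rate divided by concentration.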